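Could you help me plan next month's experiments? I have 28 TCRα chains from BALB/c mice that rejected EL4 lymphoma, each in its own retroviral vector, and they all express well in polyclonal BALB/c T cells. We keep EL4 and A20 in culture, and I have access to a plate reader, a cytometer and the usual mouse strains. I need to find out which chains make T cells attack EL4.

Most people would start by keeping whatever proliferates against EL4. That can lose roughly half the useful chains, because killing can occur without detectable division. The estimate is tentative, but I would run two screens side by side.

For one, give C57BL/6 splenocytes, which share EL4's haplotype, 25 µg/mL mitomycin C for 45 minutes at 37°C. Wash three times and seed 300,000 per round-bottom well. For the other, give EL4 50 µg/mL for 60 minutes, wash, and seed 50,000 per flat-bottom well. Prepare BALB/c splenocytes and A20 as the respective controls.

Add 100,000 responders and measure proliferation after 72 hours in 200 µL triplicates, then repeat. Using ANOVA with Tukey's correction, require responses above syngeneic and responder-only wells, and above allogeneically stimulated untransduced and vector-only cells.

Take hits from either screen, plus a few failures, into a 24-hour coculture at 2:1 with untreated fluorescent tumor cells. Measure the fraction of targets stained by propidium iodide. Keep chains that kill EL4 significantly better than control T cells while sparing A20.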